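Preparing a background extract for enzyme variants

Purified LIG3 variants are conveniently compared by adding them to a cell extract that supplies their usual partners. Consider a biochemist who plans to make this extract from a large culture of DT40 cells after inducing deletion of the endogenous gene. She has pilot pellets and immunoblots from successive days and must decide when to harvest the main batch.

Harvest when ligation has bottomed out and apoptosis has not risen, usually near day 3. Activity collapses by days 2 to 3, whereas the band persists into cell death. Incubate each pilot whole-cell extract with cohesive-ended linear plasmid, and compare products/(products + linear substrate) against diluted control extract. This reaction chiefly measures LIG3, despite the roles of LIG1 and LIG4 in intact cells. A suitable extract stays inactive at tenfold input but regains joining with about 5 ng of purified LIG3. Experience varies between laboratories, so verify the timing before scaling up.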